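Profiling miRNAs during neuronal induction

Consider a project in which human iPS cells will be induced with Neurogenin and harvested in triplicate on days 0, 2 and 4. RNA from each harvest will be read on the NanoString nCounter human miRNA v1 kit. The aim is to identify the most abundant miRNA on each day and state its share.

Sorting the counts can name the wrong leader. In one iPS line under these conditions, this kit is known to miss miR-124, for unknown reasons. qPCR puts it at roughly four-fifths of the profiled miRNA in the neurons, so leaving it out inflates the rest about fivefold. Validating only the highest counts will not uncover this. A workable procedure follows.

1. Reserve RNA, and select qPCR targets from the miRNAs expected at each stage whose counts are absent or near background.
2. Assay these alongside miR-302a and miR-96, which serve as anchors where both platforms detect them well. Include controls without reverse transcriptase.
3. Normalize counts to the positive controls, and check that fold changes match ΔΔCq results referenced to 5S rRNA.
4. For each sample and anchor, calculate target counts = anchor counts × 2^(anchor Cq − target Cq).
5. Average the estimates, report their range, and recompute totals, shares and ranks.

The formula assumes near-doubling and comparable responses. Because rank matters here, use ratios calibrated on synthetic RNA, and name a leader that holds with each anchor alone. Mark the inserted value as a qPCR estimate in every figure.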